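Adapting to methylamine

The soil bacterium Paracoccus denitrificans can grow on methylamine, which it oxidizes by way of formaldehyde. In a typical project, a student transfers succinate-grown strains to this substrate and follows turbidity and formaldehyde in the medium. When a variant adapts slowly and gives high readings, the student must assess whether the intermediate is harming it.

Released formaldehyde is an unreliable guide to retained formaldehyde, because unharmed cells may simply lose it faster. Begin dense cultures, around OD600 0.2, and collect pellets repeatedly during adaptation. Remove the medium, break the cells with beads, and assay the clarified extract with Purpald. The amount recovered, divided by total cell volume, estimates the internal concentration, including the periplasm.

Harm is plausible when internal excess coincides with declining plate counts. Normal values for both argue against it. This reasoning comes from limited Methylobacterium evidence, so establish the baseline with wild-type Paracoccus.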